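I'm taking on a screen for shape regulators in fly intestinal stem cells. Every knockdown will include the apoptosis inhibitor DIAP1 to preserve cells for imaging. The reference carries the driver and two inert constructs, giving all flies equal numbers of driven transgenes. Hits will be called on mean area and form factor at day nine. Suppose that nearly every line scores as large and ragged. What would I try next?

Unequal dilution of the driver is the usual suspect, but the transgene counts match. What bothers me is that all my candidates share a treatment the reference lacks. If it shifts any trait that feeds the score, they will all stand out together. Yeast screens suffer this way when slow growers add little volume before dividing and get labelled as division control mutants, despite normal timing.

For me, the trait would be area. DIAP1 can enlarge these cells unaided, by an unknown mechanism, and bigger cells are more convoluted across genotypes. I could be rediscovering DIAP1 in each cross and crediting it to a different gene.

I would next image age-matched flies with DIAP1 and one inert construct, and make them the reference. A size hit would have to exceed their enlargement. For shape, I would plot form factor against area, then compare gut medians using only cells of similar size. I would pursue lines that stay more deformed than the DIAP1 reference across several area cutoffs.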